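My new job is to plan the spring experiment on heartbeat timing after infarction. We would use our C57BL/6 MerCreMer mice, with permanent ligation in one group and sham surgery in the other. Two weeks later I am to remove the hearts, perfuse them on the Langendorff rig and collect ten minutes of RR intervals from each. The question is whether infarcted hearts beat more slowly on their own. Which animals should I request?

RR intervals from an awake mouse reflect autonomic input as well as the pacemaker, and their variability depends on the line. With restrained MerCreMer animals, infarction leaves variability nearly unchanged on C57BL/6, yet it falls steeply in the 129/Sv hybrids. If that were my readout, I would check our infarcted mice against shams first, since labs disagree, and try hybrids if nothing fell.

But my intervals will come from isolated hearts, and I want their mean rate. Infarcted C57BL/6 hearts do show intrinsic slowing once isolated. Crossing the line would mean losing about half the infarcted animals to get an effect I can already measure.

So the normal protocol applies. I'll randomize the surgery, hold perfusion temperature and pressure constant, and let each heart stabilize without pacing. I'll calculate beats per minute as 60,000 divided by the mean sinus RR interval in milliseconds, confirm the infarcts, and compare groups with one value per heart. I'm requesting our usual C57BL/6 MerCreMer mice.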